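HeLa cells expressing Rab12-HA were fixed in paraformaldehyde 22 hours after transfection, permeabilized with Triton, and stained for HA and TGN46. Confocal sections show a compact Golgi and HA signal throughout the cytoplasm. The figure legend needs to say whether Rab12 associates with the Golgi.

Writing "no Golgi association" would mistake hidden protein for absent protein. Each pixel sums membrane-bound and soluble Rab12. Overexpression makes the soluble term dominate, whichever end is tagged, and fixation crosslinks it beyond Triton's reach. That term must therefore be removed first.

Give unfixed cells 40 µg/mL digitonin in acetate buffer for 5 minutes on ice, opening the plasma membrane while largely sparing the Golgi. Wash out the cytosol, then fix and stain the extraction-resistant remainder. Results differ between labs, so check against unextracted and untransfected coverslips.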